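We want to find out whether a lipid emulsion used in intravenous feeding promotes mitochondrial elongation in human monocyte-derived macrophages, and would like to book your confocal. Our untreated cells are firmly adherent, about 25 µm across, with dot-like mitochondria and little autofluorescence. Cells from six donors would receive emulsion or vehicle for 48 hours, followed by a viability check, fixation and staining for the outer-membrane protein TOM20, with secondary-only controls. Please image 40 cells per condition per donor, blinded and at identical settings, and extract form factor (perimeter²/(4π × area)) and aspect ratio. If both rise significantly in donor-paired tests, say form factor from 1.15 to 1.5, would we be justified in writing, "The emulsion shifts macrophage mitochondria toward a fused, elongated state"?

The proposed sentence requires that the measured objects be individual mitochondria and that their change in shape reflect fusion. Blinding, identical settings and donor pairing address observer bias and donor variation, while the viability check and secondary-only controls address overt toxicity and background signal.

The treatment itself raises another difficulty. Macrophages take up lipid emulsions, and over 48 hours they can be expected to accumulate lipid droplets. In a cell about 25 µm across, these could squeeze mitochondria into narrow strips of cytoplasm. The appearance of untreated cells cannot exclude this, and the vehicle would not reproduce it.

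A confocal microscope resolves roughly 250 nm laterally and less well in depth, so separate mitochondria packed along a droplet's edge can be segmented as one curved object. Two equal circles just touching have twice the perimeter and twice the area of one, giving a form factor of 2 and an aspect ratio near 2. Blurring would lower that form factor, but longer chains would raise it. A minority of such clusters could therefore move the mean from 1.15 to 1.5 without any fusion.

Both metrics would rise together, and could do so in all six donors, so neither their agreement nor statistical significance separates crowding from elongation. A droplet stain would not settle the matter either, because mitochondria beside droplets may truly elongate. The distinguishing property is whether an apparent tubule has a continuous interior, which confocal TOM20 staining cannot establish.

The sentence would therefore not be justified by these measurements alone. The experiment should include live cells from both conditions expressing matrix-targeted photoactivatable GFP, and the claim should be made only if locally activated signal spreads rapidly through longer structures after emulsion treatment.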